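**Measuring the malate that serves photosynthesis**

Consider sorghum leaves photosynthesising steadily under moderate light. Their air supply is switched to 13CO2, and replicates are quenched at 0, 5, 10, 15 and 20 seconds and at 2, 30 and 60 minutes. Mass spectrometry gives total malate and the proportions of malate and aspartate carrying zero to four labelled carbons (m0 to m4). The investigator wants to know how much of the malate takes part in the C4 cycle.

Leaves probably contain photosynthetic malate that labels in seconds, other malate that labels over minutes, and nearly inert stores. Even a flat, reproducible plateau counts the first two together, so it sets only an upper bound. Aspartate offers a way to separate them, because it comes from the same oxaloacetate and is almost entirely active.

1. Confirm that aspartate m0 declines in one phase towards zero, typically passing below 10–20% within two minutes.
2. Plot malate m0 (%) as y against aspartate m0 (%) as x, giving each sample its own point.
3. Fit y = a + bx using **only the first 20 seconds**, before slower pools gain much label. Inspect the residuals to confirm that this window is linear under your conditions.
4. Report **active percentage = 100 − a**, with its confidence interval. The intercept represents the malate still unlabelled when aspartate is extrapolated to complete labelling.
5. Multiply total malate, T, by (100 − a)/100 for the active amount. To correct the labelling curves, subtract T × a/100 from the m0 amount, keep the m1–m4 amounts, and recalculate percentages.
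6. Check that corrected m0 nears zero by about two minutes and m1 peaks around 75–90%. Later negative values are expected as slower pools label. Early agreement with aspartate is built in and proves nothing.
7. Sum the 0–5 s slopes of absolute malate and aspartate m1 amounts. The result should at least equal net CO2 assimilation, although this tests only the labelling.

Repeat the estimate for every species and condition. It runs low if active malate turns over more slowly than aspartate, and high if much aspartate is inactive. The pools lack independent confirmation, and laboratories report mixed findings. Compare both estimates in your own time course, as the plateau may give more than twice the regression value or only slightly more.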